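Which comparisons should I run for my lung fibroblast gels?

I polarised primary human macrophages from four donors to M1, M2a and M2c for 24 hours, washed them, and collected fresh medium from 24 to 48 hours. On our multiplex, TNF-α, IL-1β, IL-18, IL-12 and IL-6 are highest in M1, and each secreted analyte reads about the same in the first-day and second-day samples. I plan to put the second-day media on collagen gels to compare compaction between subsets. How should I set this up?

A quick comparison with unequal serum could credit the macrophages with compaction that the serum caused, and a single early photograph could miss a difference that develops later. Those are the things to guard against, because your choice of medium is sound.

Collection after washing causes trouble when the M1 cytokines come as a brief first-day burst. They then leave with the polarising agents, making the subsets look alike, and you have to rebuild the early secretions from recombinant proteins. Your multiplex shows that the distinguishing cytokines are still present at similar concentrations on day two. Go ahead with those media.

1. Clear the media by centrifugation if you haven't already, and store single-use aliquots at −80°C. Keep the donors separate.
2. Cast gels with the same collagen concentration, volume and fibroblast number. Let them polymerise, release them consistently and photograph their starting areas.
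3. Give replicate gels M1, M2a or M2c medium from each donor, all at the same dilution. Include plain medium on every plate.
4. Make the final serum concentration identical across each comparison. Aim for 2.5% if your media allow it, since 10% produces more background compaction and may obscure an effect.
5. Take further photographs at 24, 48 and 72 hours. Convert each to percentage compaction using 100 × (1 − area/initial area).
6. Average the replicate gels for each donor and condition, then compare subsets with donor as a blocking factor. You have four biological replicates, however many gels you cast.

Test the subsets against one another as well as against plain medium. All three could differ from the control without differing among themselves. Report the differences with confidence intervals, and describe them as effects of medium conditioned from 24 to 48 hours. Transferring medium does not capture any signals that fibroblasts would send back to the macrophages.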